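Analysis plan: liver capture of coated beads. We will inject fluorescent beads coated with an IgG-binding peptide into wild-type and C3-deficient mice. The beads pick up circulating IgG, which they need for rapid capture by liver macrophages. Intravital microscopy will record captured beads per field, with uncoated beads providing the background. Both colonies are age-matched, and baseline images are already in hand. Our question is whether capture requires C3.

The usual analysis attributes any drop in capture to missing C3. However, lifelong deficiency can alter the antibody pool, so knockout beads may simply acquire a poorer IgG coat. Matching total IgG is insufficient because subclasses differ in activity.

We will therefore add groups of both genotypes given the same dose of one polyclonal IgG batch before either bead type. We will report the genotype difference in background-corrected capture with its confidence interval. If supplementation closes the gap, C3 is not required under these conditions. A surviving gap makes a direct role more plausible.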